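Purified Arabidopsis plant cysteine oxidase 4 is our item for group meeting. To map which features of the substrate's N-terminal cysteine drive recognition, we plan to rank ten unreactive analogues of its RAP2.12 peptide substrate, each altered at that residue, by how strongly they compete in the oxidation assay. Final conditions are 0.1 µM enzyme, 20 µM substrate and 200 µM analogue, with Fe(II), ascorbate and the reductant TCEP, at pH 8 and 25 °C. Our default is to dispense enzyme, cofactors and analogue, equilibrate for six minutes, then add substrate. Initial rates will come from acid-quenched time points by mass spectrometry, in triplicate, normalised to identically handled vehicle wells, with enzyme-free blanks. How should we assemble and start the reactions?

I need differences in rate to reflect competition for the active site. Substrate is in 200-fold excess over enzyme and analogue in 2,000-fold excess, so binding won't deplete either. TCEP should keep the substrate thiol reduced, and the enzyme-free blanks cover chemical oxidation.

What do I gain from the six minutes? These analogues are unreactive, so I expect reversible binding. Even with a modest association constant of 10,000 per molar per second, 200 µM analogue would equilibrate within a couple of seconds. Nothing stated suggests slow binding, and the competition has to re-equilibrate when substrate arrives anyway.

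What could I lose? The enzyme would be sitting at 0.1 µM in aerated pH 8 buffer with iron and ascorbate, but no substrate. Fe(II) oxidises readily at that pH, and ascorbate recycles it, generating peroxide that can damage a non-haem iron site. TCEP can reverse disulfides, but not most other oxidative damage. I don't know how much activity would be lost, but I can't rule out a substantial fraction in six minutes.

Would the vehicle wells cancel that? They would only if every well decayed equally. An analogue occupying the active site may protect it, and these analogues differ at the very residue that coordinates the iron, so protection could vary across the series. A good binder could preserve more enzyme and look like a weak competitor. Neither triplicates nor enzyme-free blanks would reveal that, so the wait risks distorting the ranking for little expected benefit.

I'll therefore drop the preincubation. I'll premix substrate and analogue or vehicle in buffer with TCEP, add fresh Fe(II) and ascorbate just before starting, and start each reaction by adding enzyme freshly diluted from a concentrated stock on ice.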